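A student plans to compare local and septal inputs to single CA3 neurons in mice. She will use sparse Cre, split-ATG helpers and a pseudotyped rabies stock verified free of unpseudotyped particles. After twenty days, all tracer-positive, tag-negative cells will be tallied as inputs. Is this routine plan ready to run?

Contaminating particles are the usual worry, but the verified stock disposes of that. What remains unmeasured is an off state that serves as zero. Turning something down seldom abolishes it, and small signals are easily swamped by what is left. Speech researchers meet this when software told to cancel vowel variation still delivers a good part of it, probably because its filtering is imperfect.

Her off state is the helper without Cre. Even split-ATG versions probably express enough TVA receptor to let tracer into cells whose tag is undetectable. These cells cluster at the injection, spare distant regions, and can be as numerous as one neuron's local inputs. She would overstate CA3's local connectivity.

The plan needs several no-Cre mice, matched in batches, doses, coordinates, sampling and twenty-day survival. After checking that their septum is unlabelled, she should subtract their mean from the local count alone. She should then test each brain against the highest control count, retaining any that fail to exceed it but reporting their local labelling as indistinguishable from background.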